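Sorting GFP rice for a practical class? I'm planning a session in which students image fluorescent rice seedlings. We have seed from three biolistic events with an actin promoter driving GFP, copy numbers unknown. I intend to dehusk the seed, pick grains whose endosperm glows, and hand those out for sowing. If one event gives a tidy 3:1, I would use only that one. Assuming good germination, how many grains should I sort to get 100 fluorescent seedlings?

Best answer: You need one more number, which is how often a glowing grain gives a glowing seedling. A tidy endosperm ratio can't supply it.

In bombarded emmer wheat carrying mostly multicopy GFP inserts, the two tissues usually agree, but some positive grains give dark seedlings, and the odd event gives nothing else. Nobody knows why. Your rice may or may not do this, so there is no standard allowance to add.

Do a rehearsal with all three events. Sow about 30 glowing grains from each, plus a few dark ones and ordinary rice, and look at the seedlings on the class microscope after about a week. For each event's glowing grains, calculate p as fluorescent seedlings divided by seedlings scored. You then need about 100/(p × g) grains, where g is the germination fraction. Add spares, since even 30 out of 30 only puts failures below about 10% at 95% confidence.

Skip any event that comes up mostly dark. If your best has a few dark seedlings, screen the seedlings before class. If it has none, hand out its sorted grain and spot-check what grows.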